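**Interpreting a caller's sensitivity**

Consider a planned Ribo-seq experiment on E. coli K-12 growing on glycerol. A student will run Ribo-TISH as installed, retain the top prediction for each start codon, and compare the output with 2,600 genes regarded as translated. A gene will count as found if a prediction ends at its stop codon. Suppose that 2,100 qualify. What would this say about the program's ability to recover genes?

It would say that 2,100 genes have something called in their frame. Run this way on E. coli, Ribo-TISH often reports short fragments nested within genes, and even the smallest in-frame fragment ends at its gene's stop. Far fewer genes may have been recovered at anything like full length.

Recovery requires a test of length. A single prediction on the same strand must cover at least 70% of the gene, and the gene at least 70% of that prediction. Using the coding coordinates of the translated genes, run:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`

Divide by 2,600 to obtain sensitivity, then repeat with `-f 0.01` and `-f 0.9`. Expect the 1% value to be roughly ten times the 70% value. Where the fall is steep, view some genes that pass only at 1%. Short internal calls show truncation, whereas neighboring or overlong calls show a different mismatch.

If the 70% count lies well below 2,100, stop matching has credited calls of the wrong length. The student should give the 70% result as the program's sensitivity.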